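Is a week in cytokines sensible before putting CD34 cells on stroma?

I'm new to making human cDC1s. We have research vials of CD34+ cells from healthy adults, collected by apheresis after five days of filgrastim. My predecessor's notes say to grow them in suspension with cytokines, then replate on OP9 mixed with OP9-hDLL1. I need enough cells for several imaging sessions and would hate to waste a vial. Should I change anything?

Keep the suspension week and the feeders you have. Filgrastim is G-CSF, so your cells are mobilized progenitors, which that workflow was designed for. It is unmobilized adult blood that can give little growth in cytokines or on OP9 lines alone. For that, people can skip expansion and use three parts irradiated human marrow mesenchymal stromal cells to one part OP9-hDLL1, though experience differs among labs. Your donors' treatment removes that concern. Just confirm on your first run that live counts rise and XCR1+CLEC9A+ cells appear before you reserve the microscope.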